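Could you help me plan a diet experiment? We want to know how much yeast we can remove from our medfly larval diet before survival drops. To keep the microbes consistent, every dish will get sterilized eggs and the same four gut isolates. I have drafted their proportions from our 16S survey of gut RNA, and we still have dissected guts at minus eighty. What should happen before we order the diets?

Rework the inoculum first, or you could blame the diet for deaths caused by bacteria. Cells differ in rRNA content, so RNA can exaggerate or misidentify the most numerous member. The resulting ratios can leave larvae worse off than staying germ-free.

Run 16S on DNA from your stored guts. Equalize the isolates' viable densities, then mix by volume, using each genus's mean abundance divided by the four-genus total. This default has a mixed record across labs, so confirm survival and weight on full diet against natural-community and germ-free dishes. Then start reducing yeast.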